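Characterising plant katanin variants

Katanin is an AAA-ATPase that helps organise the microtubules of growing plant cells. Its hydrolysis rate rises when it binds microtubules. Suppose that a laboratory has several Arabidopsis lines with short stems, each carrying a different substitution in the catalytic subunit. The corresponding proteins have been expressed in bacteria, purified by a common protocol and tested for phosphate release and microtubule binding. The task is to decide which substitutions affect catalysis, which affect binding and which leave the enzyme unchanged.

The apparent phenotype of an AAA-ATPase variant can depend on the nucleotide present while it was purified. A common protocol seems fair, but variants differ in how they tolerate the absence of nucleotide. One condition may therefore make a competent protein look inactive, or a faulty one look normal. Brief exposure to ATP at assay time does not reliably undo these differences.

The remedy is to prepare every protein, wild type included, in two ways. Divide the cells before breaking them. One portion receives no added nucleotide, while the other is kept in 1 mM ADP from lysis through the last column. Magnesium and all other components stay the same.

Note the yield of each preparation. Poor recovery that improves with ADP suggests sensitivity, but abundant proteins can change behaviour too. Quantify protein with a dye assay, as ADP interferes with ultraviolet readings. Then calculate the free nucleotide entering each reaction:

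ADP carryover = buffer ADP concentration / dilution factor

A fiftyfold dilution thus contributes 20 µM. Supplement the other reactions to match, which separates purification history from direct inhibition.

For each preparation, determine specific activity without microtubules and with a saturating amount. Give the stimulated-to-basal ratio together with both rates, since a low ratio may simply reflect fast basal hydrolysis. Measure binding at a single ATP concentration in samples and any running buffer. Follow release as well, because an unstimulated variant may remain stuck to its partner.

Judge each variant against identically purified wild type, using independent batches. Defects common to both conditions are more securely assigned to the substitution. Where results differ, report each with its condition. Check conclusions against the plants, and examine folding, assembly and bound nucleotide before offering a mechanism.

Support for this practice is limited to one enzyme and one ADP concentration. ADP is not always beneficial, and which preparation better reflects the cell is unknown. Pilot both conditions with katanin, particularly if it already copurifies with ADP.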